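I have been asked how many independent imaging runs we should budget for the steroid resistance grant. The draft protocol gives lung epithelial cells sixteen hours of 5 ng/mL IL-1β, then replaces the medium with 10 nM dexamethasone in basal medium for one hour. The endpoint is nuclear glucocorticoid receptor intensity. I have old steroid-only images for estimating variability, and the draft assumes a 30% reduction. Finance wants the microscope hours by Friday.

The number of runs scales with (standard deviation / expected difference)², so I should examine that 30% before anything else. It describes cells that meet IL-1β overnight and still have it during the steroid hour. Our replacement medium contains none. For that schedule I should expect roughly the steroid-only signal, and with a difference near zero, no affordable number of runs will help.

Could overnight receptor loss carry the effect through? I can't count on it, because depletion at this dose is modest and need not leave a nuclear deficit.

I will amend the protocol so that the dexamethasone medium also contains 5 ng/mL IL-1β, and budget for about 70 versus 100 in that arm. Pretreatment-only and co-treatment-only wells stay in, with identical medium changes, but I won't promise a detectable decrease in either.

The effect size has a narrow basis in one cell line. I will therefore request a pilot to check it and estimate the spread of the paired differences before we commit to microscope hours.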